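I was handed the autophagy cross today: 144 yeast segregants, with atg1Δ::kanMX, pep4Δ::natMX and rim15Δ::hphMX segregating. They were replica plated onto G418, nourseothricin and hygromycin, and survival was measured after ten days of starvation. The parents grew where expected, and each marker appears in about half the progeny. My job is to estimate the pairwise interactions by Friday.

Can I take these genotypes from the plates? I would hesitate if a deletion were scored on D-serine, because dsdAMX calls can often be wrong even when parents and ratios look fine. That locus would need PCR in every segregant. Here, though, all three cassettes confer antibiotic resistance, and those selections normally score reliably. Nothing in this cross calls for retyping the whole collection. I will use the plate calls, assign the eight genotype classes, and fit log survival with main effects and pairwise interactions.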